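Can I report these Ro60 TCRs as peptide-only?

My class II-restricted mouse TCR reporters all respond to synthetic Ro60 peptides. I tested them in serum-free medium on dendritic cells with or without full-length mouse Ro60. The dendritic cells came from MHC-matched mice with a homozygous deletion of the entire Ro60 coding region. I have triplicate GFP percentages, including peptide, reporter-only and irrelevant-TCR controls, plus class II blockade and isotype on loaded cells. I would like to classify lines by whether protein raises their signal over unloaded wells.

Normally you compare loaded with unloaded presenters, which can mislead for a ubiquitous autoantigen such as Ro60. Ordinary dendritic cells may put peptides from their internal pool on class II, lifting the background until an autoreactive TCR seems indifferent to added protein. With those cells, you would block the unloaded wells too and try monocytes for a cleaner baseline.

Yours have no Ro60 coding sequence, so that pool does not exist. The comparison you propose answers your question, and you can use the data you already have.

First, check that each line responded to its peptide on these same dendritic cells. A line that failed this control cannot be classified from this run.

Second, look at the reporter-only wells. Substantial GFP there points to tonic signaling, and you should make sure the peptide still gives a clear increase above it.

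Third, average the triplicates and subtract the unloaded percentage from the loaded percentage for each line. You can report the fold change as well. Require an increase larger than both the well-to-well variation and whatever the protein does to the irrelevant TCR.

Fourth, verify that class II blockade reduces each increase while the isotype leaves it intact. Lines meeting these conditions recognize a processed product of the Ro60 you supplied.

Finally, consider the lines with low backgrounds, good peptide responses and no response to protein. Provided that the same protein preparation activated another reporter, you can call them peptide-only in this assay, consistent with poor generation of their epitopes. Without such a positive, inadequate delivery remains possible. You could then improve uptake by preincubating Ro60 with high-titer anti-Ro60 IgG for an hour, using final concentrations of 2 µg/mL protein and 20 µg/mL IgG.

State the presenter genotype, antigen form and dose in your report, since the classification applies to those conditions.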